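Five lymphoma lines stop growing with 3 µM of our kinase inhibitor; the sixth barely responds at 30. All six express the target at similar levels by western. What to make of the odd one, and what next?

The best bet is that the sixth line doesn't depend on the kinase, since expression says little about dependence. The first experiment is to treat it and two sensitive lines with 0, 0.3, 1, 3, 10 and 30 µM for two hours, then blot a direct substrate's phosphorylation alongside the downstream pathway. Use the same medium and serum, because extra serum can soak up drug. The result should separate these possibilities:

1. The kinase is inactive or bypassed. If there is no baseline signal, the line probably never uses it. If the substrate signal falls but downstream signalling persists, look for a downstream lesion or parallel pathway, such as CARD11 mutation or PTEN loss for a B-cell receptor kinase. Check DepMap and Cellosaurus, then try inhibiting the suspected bypass. Add a 24-hour sample to catch rebound.

2. The drug isn't reaching the target. If the substrate stays phosphorylated, test efflux by repeating with about 100 nM tariquidar, which blocks P-glycoprotein, including a tariquidar-only control. Restored sensitivity would point to the pump.

3. The target is altered. If phosphorylation persists despite efflux blockade, sequence the kinase domain from cDNA and try an inhibitor with a different binding mode.

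4. The five sensitive lines are responding to something else. This is a real possibility at 3 µM, especially if the substrate signal disappears at doses far below those that stop growth. An unrelated inhibitor of the same kinase should reproduce the pattern of five sensitive and one resistant.

Before investing much, confirm the odd line's STR profile, mycoplasma status and doubling time. A slow grower can look resistant in a three-day assay, so allow at least two control doublings.

If the blots leave it open, knock out the kinase in the odd line and two sensitive ones. Only the sensitive lines should suffer if dependence explains the difference. In that case the sixth is worth keeping as a negative control and a lead on a resistance marker.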